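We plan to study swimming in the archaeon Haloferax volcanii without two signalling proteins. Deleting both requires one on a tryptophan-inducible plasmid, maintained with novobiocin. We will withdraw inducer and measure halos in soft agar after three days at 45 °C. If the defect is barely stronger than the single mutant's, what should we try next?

Your design carries a requirement of strain construction into the assay. Such requirements can end once the mutant exists, while the retained gene goes on making a little product. That could sustain swimming and hide redundancy, and novobiocin could alter halos through growth.

I would try removing the plasmid before tightening repression. Support for this comes from one bacterial gene pair, so your null's viability is an open question. Passage without novobiocin or added inducer, beside a plasmid-bearing wild type, and verify sensitive clones by PCR. Compare parental, uncured and cured genomes, testing new mutations by restoration and separate disruption. If only the control loses the plasmid, return to depletion and measure residual protein. If you obtain a healthy null, measure swimming and growth without drug or inducer.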